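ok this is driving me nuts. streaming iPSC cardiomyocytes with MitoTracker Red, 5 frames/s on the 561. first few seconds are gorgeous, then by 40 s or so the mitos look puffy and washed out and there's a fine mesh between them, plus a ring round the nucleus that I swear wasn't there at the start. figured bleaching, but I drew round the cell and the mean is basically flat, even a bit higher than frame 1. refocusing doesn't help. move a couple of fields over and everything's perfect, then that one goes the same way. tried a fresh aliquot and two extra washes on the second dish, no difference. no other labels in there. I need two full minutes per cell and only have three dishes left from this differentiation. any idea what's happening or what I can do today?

Most likely the 561 is photodamaging the dye-loaded mitos. They depolarise and swell, and released dye stains the ER and nuclear envelope, hence your mesh and ring. It still fluoresces there, so the whole-cell mean hides the loss.

On one dish, load about 20 to 25 nM for 15 minutes, quarter the laser power, and drop to 1 frame/s if your question allows. If you need 5, use short exposures with 2×2 binning. Blank the laser between frames and find cells in brightfield.

Tune settings on fresh fields in an already stained dish first, if it's still healthy. Measure inside a mito mask, rethresholded each frame and excluding the mesh. Fading faster than the whole cell suggests leakage or swelling. After two minutes, your cell should match unexposed ones.

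If it still happens, try MitoTracker Deep Red on the 640, or borrow PKmito Red, and repeat those checks, since both can leak too. From existing movies, keep only frames well before any mesh or puffiness.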